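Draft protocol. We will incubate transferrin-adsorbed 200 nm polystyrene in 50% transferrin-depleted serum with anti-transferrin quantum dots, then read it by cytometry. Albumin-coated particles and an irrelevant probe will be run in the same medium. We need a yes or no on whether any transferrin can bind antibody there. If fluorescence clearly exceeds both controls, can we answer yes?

Comments. Binding is being read under conditions that may bar a probe from its target, as when fixation leaves an abundant DNA repeat undetectable in mutant liverwort nuclei, possibly through crosslinking. Serum at this strength does lower particle labelling to around 5–20% of that in buffer, probably by screening epitopes with loosely bound protein.

That misleads when a weak signal is read as an amount, or a blank as absence. You ask only whether any binding occurs, and screening cannot create a specific positive. Your conclusion would stand, so proceed as drafted.

1. Incubate for an hour at 37 °C with agitation.
2. Read unwashed near 10¹¹ particles/mL, giving many per event, with constant settings.
3. If the signal clearly exceeds both controls, report that some transferrin is accessible to antibody.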